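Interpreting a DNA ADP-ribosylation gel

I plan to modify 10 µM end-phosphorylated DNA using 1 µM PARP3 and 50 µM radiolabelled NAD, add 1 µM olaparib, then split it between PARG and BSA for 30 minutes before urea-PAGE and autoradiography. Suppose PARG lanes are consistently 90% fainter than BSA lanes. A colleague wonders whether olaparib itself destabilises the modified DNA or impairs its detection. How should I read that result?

Let's follow the tube. PARP3 transfers labelled ADP-ribose onto DNA, we add olaparib, and only then do we split it. Both halves inherit the same drug, solvent, leftover NAD and PARP3, and both meet the same plastic, urea, heat and film.

What else could olaparib do? It occupies the nicotinamide pocket of PARPs and has no evident chemistry for cleaving this adduct. At 1 µM it cannot meaningfully block radioactive emissions, and neither can its trace of DMSO. Even if it caused some loss, the BSA half would suffer equally. To explain our result, it would have to remove ten times as much surviving signal specifically when PARG is present, and we have no plausible mechanism for that.

Could the stop be incomplete? With 1 µM drug against 1 µM PARP3 and competing NAD, some activity may remain. That would allow further labelling in both halves and could shift the exact percentage. But for continued synthesis alone to give a tenfold gap, the BSA half would need to make about 90% of its product after inhibition, while the PARG half made none. That is unlikely, and a sample taken at the split would show it.

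Finally, we look at what does differ, the added proteins and their buffers. BSA could reduce sticking to plastic, but micromolar DNA is far too abundant for ordinary wall losses to take 90%, and hot urea releases DNA that is merely protein-bound. Nuclease contamination would have to be substantial, and nothing here suggests that for purified PARG in matched buffer.

We should read the result as PARG removing ADP-ribose from the DNA, leaving about 10% of the control signal after 30 minutes. Olaparib does not explain the difference, because adding it before the split already controls for your colleague's concern.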